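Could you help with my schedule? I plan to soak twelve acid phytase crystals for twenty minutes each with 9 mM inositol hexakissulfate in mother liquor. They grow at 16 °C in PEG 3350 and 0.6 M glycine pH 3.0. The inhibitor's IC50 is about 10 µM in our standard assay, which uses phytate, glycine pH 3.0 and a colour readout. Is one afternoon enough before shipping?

The timetable depends on carrying a result from one solution into another. That can go wrong when the second lies far from the conditions in which the interaction works well. With this inhibitor, moving from pH 3.0 to 5.5 costs around a hundredfold in potency, so people with near-neutral crystals need time to profile inhibition and arrange an acidic transfer.

You have no such gap to cross. Your crystals already sit at the pH where the inhibitor is potent, in the same buffer, and at a strength that will hold it there.

One afternoon should do. Make a single batch of soak, stagger the crystals about ten minutes apart, and give each its twenty minutes. Pass them through the same solution made up with glycerol, then flash-cool and ship.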